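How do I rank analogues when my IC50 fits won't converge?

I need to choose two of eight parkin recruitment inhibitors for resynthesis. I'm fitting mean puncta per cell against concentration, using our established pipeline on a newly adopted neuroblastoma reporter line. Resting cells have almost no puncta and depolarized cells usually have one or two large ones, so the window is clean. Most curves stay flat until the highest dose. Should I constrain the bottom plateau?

**Best answer:** Remeasure the images before refitting. With one or two large puncta, counts may barely move until recruitment is nearly abolished, however clean the control window. That can distort your ranking.

Fit total punctum area per cell and, separately, mean punctum intensity divided by the same cell's mean intensity in the surrounding cytoplasm. Keep large clusters in the segmentation. Report how many cells lack puncta, assigning them zero area and no ratio. The size of the counting bias is poorly established, so compare the fits directly, and exclude toxicity and altered mitochondrial clustering before choosing.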